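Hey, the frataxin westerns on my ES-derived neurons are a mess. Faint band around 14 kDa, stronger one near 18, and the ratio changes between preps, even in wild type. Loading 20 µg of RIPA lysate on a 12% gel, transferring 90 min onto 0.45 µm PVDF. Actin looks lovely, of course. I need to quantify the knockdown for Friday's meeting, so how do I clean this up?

My best bet is that you're losing mature frataxin (about 14 kDa) through the membrane, since 90 minutes onto 0.45 µm PVDF suits actin much better. The 18 kDa band could be the processing intermediate or a cross-reacting protein, and mature frataxin can itself run high, so confirm the bands before quantifying.

For the next run, I'd do this:

1. Use 0.2 µm PVDF with 20% methanol and no SDS, and wet transfer cold at 100 V for 30 to 45 minutes. Put a second membrane behind the first to reveal blow-through.
2. Switch to a 15% or Tris-tricine gel, or 4 to 12% Bis-Tris in MES, so 14 kDa clears the dye front. Load 30 to 40 µg.
3. Make extraction consistent, since variable mitochondrial recovery or proteolysis could also shift the ratio. Use cold RIPA with fresh protease inhibitors, sonicate briefly before clearing, and match the differentiation day.
4. Run wild type beside your strongest knockdown and, if available, a knockout or overexpression lysate. A band that tracks frataxin dosage is real, while one that ignores it is probably nonspecific.
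5. Incubate overnight at 4°C with a knockout-validated antibody that recognizes the mature form in your species.
6. Include 10, 20 and 40 µg of wild type to check linearity, and normalize to total protein, because that lovely actin may be saturated.

If the band is still faint, try fixing the membrane in 0.4% paraformaldehyde for 30 minutes before blocking, which can help retain small proteins. Your existing lysates are fine for the first rerun, and a ratio that still varies between them points to the preps or cultures.

For Friday, report the validated mature band relative to wild type on the same blot, ideally from three independent preps, without adding the two bands together. Run RT-qPCR in parallel as a backup, labeled as mRNA knockdown. If the western remains marginal, a species-matched frataxin ELISA is the better route to a protein number.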